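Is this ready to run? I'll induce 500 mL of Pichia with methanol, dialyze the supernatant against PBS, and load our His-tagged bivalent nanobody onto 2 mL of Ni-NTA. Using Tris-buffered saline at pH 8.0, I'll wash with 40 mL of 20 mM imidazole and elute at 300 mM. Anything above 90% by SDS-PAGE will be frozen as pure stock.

Both your wash and your acceptance test are aimed at stray proteins. A contaminant of another kind, sitting on the product itself, can slip past the two together.

After methanol induction, Pichia nanobodies can be coated with yellow pigment, probably through a combination of noncovalent forces. Even 1 M NaCl leaves it there, so a strongly colored batch could pass your threshold.

Add two steps before eluting. Wash with 40 mL (20 column volumes) of 1% LDAO in your buffer, then 60 mL (30 volumes) without detergent. LDAO lifts the pigment from such nanobodies without appreciable loss, but Triton X-100 has no effect. Try a small portion each way first, comparing activity and checking the wash for protein. Then freeze the stock only if it is colorless and shows no absorbance from 350 to 500 nm.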